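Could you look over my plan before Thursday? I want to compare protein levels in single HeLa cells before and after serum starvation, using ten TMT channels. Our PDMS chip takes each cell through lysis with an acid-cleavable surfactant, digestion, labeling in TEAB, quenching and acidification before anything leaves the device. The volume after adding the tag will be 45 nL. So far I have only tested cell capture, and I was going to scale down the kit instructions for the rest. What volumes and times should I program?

Your samples will still be inside PDMS when they are quenched and acidified. There, the kit's hydroxylamine followed by formic acid can darken the channels and generate bubbles that displace liquid or block flow. Your most important change is to use Tris, whose primary amine takes up the spare TMT. You can keep both the TEAB and the acid.

1. Treat the channels with 0.01% dodecyl maltoside for an hour, rinse and dry. Avoid albumin, which competes for tag and can cost you most of your identifications.
2. Lyse and digest without protease inhibitors, since they reduce cleavage.
3. Make up TMT in 10% acetonitrile with 100 mM TEAB just before loading, and label for an hour. Neat acetonitrile would escape through the polymer.
4. Add 15 nL of 200 mM Tris, pH 8, for 50 mM final. The addition equals current volume × target / (stock − target), here 45 × 50 / 150.
5. Shake for a full hour. The kit's 15 minutes could end before the liquids have mixed.
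6. Add 60 nL of 10% formic acid to reach 5%, and hold at 40 °C for 55 minutes to cleave your surfactant. Each reactor must therefore hold 120 nL.
7. Pool the samples and desalt on C18.

Before Thursday, photograph each step of a run without cells. The chambers should look as clear after acid as after labeling. If they do not, leave out the quencher and then the TEAB in separate runs. This matters because the incompatibility is known only qualitatively, its mechanism is unproven, and these Tris conditions may not be optimal.

Also spike an unlabeled peptide into a quenched test reaction. If it becomes tagged, use more Tris or more time. Finally, search with TMT as a variable modification and count fully labeled matches separately, because counting any tag overstates success.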